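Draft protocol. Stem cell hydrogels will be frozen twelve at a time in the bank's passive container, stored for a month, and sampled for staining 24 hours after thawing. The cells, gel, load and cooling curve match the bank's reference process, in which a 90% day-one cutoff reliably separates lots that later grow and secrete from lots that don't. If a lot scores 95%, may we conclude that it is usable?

Comments. An early appearance is being accepted for later performance, which misleads when failures look like successes. In ageing mutant flies, for instance, nerve branches can stain at full length while their synapses decay. Likewise, passive containers can differ threefold in cooling time, and gels that look healthy at one day can go on to stall, secrete little and lose cells, probably from cooling too fast.

That error requires bad lots to pass the stain. Under this very process, however, the cutoff is known to distinguish good lots from bad, so the conclusion is justified. Proceed as drafted.

1. Freeze and store the usual twelve vials.
2. Thaw the sample and stain at 24 hours.
3. Release the lot if it exceeds 90%.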